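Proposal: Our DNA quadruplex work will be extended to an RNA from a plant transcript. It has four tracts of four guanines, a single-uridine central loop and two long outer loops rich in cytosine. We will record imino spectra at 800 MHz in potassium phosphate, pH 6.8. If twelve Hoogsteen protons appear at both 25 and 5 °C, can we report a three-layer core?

Review: The argument rests on missing signals in a molecule with titratable groups near the reporting nuclei. When such groups switch state over microseconds to milliseconds, nearby resonances can spread into the baseline. Here, cytosines from the two long loops might pair over an outer quartet, raising their pKa towards your working pH. You could then report one layer too few.

In DNA, a stacked C•C pair can hide all four iminos of its neighbouring quartet, probably through protonation exchange. The evidence comes from one modified fold, so for RNA this is only a suspicion. Agreement at 5 °C won't dismiss it, since loop motion can persist in the cold. Please titrate the folded RNA through pH 7.2, 6.5, 5.8, 5.0 and 4.5 without reannealing. A hidden quartet should raise the area from twelve protons to sixteen while the other signals persist, whereas a new set of peaks would suggest refolding.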